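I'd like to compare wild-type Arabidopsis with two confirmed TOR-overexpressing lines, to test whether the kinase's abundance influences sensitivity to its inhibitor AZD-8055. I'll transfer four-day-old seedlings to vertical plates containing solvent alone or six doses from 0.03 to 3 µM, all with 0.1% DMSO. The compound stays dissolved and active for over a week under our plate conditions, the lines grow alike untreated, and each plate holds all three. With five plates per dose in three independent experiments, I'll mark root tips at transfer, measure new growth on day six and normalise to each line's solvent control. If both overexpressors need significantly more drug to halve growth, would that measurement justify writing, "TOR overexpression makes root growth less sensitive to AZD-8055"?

The proposed claim concerns a shift in the dose response of root growth, so the question is whether anything other than TOR overexpression could plausibly produce that shift. A difference in vigour is the first candidate, but the lines grow alike untreated and each is normalised to its own solvent control. Marking the tips at transfer also excludes growth made before exposure.

Unequal exposure is the next possibility. However, DMSO is constant, the compound remains dissolved and active for longer than the assay, and all three genotypes share every plate. An insertion effect could mislead with one transgenic line, but is unlikely to produce the same resistance in two confirmed overexpressors.

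The doses must also define the point of half growth. Six concentrations across a hundredfold range give roughly 2.5-fold steps if evenly spaced on a log scale, which is adequate for curve fitting, and three independent experiments allow a shift to be judged against variation between runs. A very resistant line might not reach half inhibition by 3 µM, but that would give a lower bound on the required dose without reversing the conclusion. A small shift might be missed, although the claim is conditional on detecting one.

A subtler concern is whether extra kinase should alter sensitivity at all. With a large drug reservoir in the agar, an ATP-competitive inhibitor may block the same fraction of TOR whatever its abundance. Yet the same uninhibited fraction of a larger pool can sustain more growth, so a shift is plausible without any change in affinity. Overexpression could also act indirectly, through feedback or drug uptake, and high doses could have other targets. These possibilities would matter to a claim about binding or specificity, but the proposed sentence names no mechanism and would remain true under each.

If both overexpressors need significantly more drug to halve growth, the statement that TOR overexpression makes root growth less sensitive to AZD-8055 is justified. I recommend proceeding as planned.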